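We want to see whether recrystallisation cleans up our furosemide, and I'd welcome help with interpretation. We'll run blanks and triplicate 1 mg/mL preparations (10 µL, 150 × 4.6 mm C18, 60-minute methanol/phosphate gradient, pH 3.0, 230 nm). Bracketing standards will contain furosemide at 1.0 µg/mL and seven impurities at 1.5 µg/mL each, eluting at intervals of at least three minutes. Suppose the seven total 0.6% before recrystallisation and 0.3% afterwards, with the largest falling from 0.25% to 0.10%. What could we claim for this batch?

You could claim that recrystallisation roughly halved the combined content of these seven impurities in this batch, from 0.6% to 0.3%, and reduced the largest by about 60%, from 0.25% to 0.10%. That assumes the usual clean blanks and agreement among triplicates and bracketing standards.

The calibration suits the measurement. In a 1 mg/mL sample, your 1.5 µg/mL standards represent 0.15%, and the largest impurity goes from 2.5 to 1.0 µg/mL, close to that level. Each impurity has its own standard, so differences in absorbance at 230 nm are accounted for. A twofold change is also far beyond the few percent relative scatter typical of such measurements.

The samples do contain roughly 700 times more furosemide than an impurity at the standard level, so could the main peak hide or distort its neighbours? It would have to spread far enough to reach them. You inject only 10 µg, an ordinary load for this column, and the peak should be roughly a minute wide at its base, while the nearest impurity is at least three minutes away. The furosemide load is also essentially identical before and after, so it would not create this decrease.

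Report the individual and total percentages with their standard deviations. The largest impurity accounts for 0.15 percentage points of the improvement, and the other six together account for the remaining 0.15.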